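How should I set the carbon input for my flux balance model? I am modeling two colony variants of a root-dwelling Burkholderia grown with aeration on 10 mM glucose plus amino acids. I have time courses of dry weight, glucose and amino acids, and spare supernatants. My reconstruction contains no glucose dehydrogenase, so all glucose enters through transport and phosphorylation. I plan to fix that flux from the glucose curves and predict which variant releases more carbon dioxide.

Your model could end up respiring carbon that never left the medium. Burkholderia can convert glucose to extracellular gluconate even when no glucose dehydrogenase is annotated. Roughly 30–90% of the supply may sit there until glucose runs low, depending on the variant, while early growth may rely on amino acids. Forcing all the lost glucose into metabolism makes the solver dispose of the surplus as carbon dioxide or by-products.

That range has limited support, so do not use it as a correction. Measure gluconate and check for 2-ketogluconate in your starting medium and supernatants, especially near glucose depletion. Calculate S = glucose + gluconate + any 2-ketogluconate, in mM.

For each short interval, constrain net sugar carbon uptake to 6 × [S(t1) − S(t2)] divided by the hours elapsed and the mean dry weight in g/L. If S is flat within replicate variation, let the bounds include zero. Allow gluconate uptake later, include your amino acid uptake, and check that the carbon removed can support the biomass before comparing respiration.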